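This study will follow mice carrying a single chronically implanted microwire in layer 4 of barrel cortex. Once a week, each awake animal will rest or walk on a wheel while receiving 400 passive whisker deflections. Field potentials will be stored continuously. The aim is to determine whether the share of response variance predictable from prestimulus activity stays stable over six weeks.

Predictors will be onset level and the ratio power(a to b Hz) / power(1 to 50 Hz) over the preceding two seconds. Because the anesthesia-derived 1–5 Hz numerator can understate waking predictability by about a third, we will fit the band for every session. Five-fold cross-validation within 70% of trials will compare several lower bounds beginning at 1 Hz and upper bounds spanning 5–45 Hz. The remaining 30% will be used to score both the chosen and conventional bands. Each weekly estimate of variance explained will be reported with its band.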